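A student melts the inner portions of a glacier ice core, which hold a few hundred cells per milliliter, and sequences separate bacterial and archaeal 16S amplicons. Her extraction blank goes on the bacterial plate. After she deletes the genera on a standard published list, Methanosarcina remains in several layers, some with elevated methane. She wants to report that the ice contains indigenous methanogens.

**Does surviving the list show that Methanosarcina came from the ice?**

No. Methanogens can occur in extraction blanks, and lists built from bacterial surveys miss them. Elevated methane makes residence plausible without establishing where the DNA originated.

**Does her blank settle the matter?**

No. It received only bacterial primers, so archaeal contamination could go undetected.

**What should she do?**

She should sequence that blank, plus ice-handling and no-template controls, with her archaeal primers, then compare exact variants before filtering. Those recurring in ice and absent from controls are probably indigenous.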